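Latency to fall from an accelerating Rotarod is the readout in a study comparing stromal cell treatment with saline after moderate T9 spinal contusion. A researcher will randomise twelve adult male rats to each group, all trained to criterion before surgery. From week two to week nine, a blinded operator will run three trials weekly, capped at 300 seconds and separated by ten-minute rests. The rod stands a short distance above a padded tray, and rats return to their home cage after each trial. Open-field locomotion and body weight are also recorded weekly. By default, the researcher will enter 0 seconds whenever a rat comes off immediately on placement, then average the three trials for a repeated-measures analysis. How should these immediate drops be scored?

I need to know what an immediate drop means. After a T9 contusion, some rats may be unable to stand on the rod, especially early on. For them zero is a real measurement, and discarding it would flatter the more impaired group. Pretraining rules out unfamiliarity, ten-minute rests should limit fatigue, and weight is recorded if I need to examine it.

But does every rat want to stay on? The fall is short, the landing is padded, and every trial ends in the home cage. Getting off costs nothing and is rewarded, with 24 trials in which to learn that. Reaching criterion before surgery doesn't guarantee cooperation once the task becomes effortful. A recovering rat could therefore start stepping off deliberately.

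Would that matter? A rat capable of 120 seconds that steps off once averages 80, a loss that could rival the treatment effect. Randomisation and blinding won't fix it, because the ability or inclination to dismount may itself depend on recovery. Open-field scores could expose a mismatch, but can't classify an individual trial. Taking the best trial would soften the problem, though it would still misread a rat that refuses all three.

So neither automatic zeros nor automatic exclusion works. The distinction has to be made at the rod, where the blinded operator can see whether the rat collapses while trying or gains its footing and leaves.

I would fix one rule before testing starts. An immediate drop earns one prompt re-placement, without a return to the home cage. If the rat stays on, that latency counts. If it falls through evident inability, it scores zero. If it deliberately dismounts again, the trial is recorded as a refusal and treated as missing. I would average valid trials in a mixed model and report refusals by group, with a sensitivity analysis scoring them as zero.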